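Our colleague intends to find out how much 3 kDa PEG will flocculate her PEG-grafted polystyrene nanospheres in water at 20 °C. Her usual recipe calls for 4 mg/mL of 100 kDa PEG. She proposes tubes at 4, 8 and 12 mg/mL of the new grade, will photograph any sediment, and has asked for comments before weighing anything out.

All three tubes could remain dispersed. On these spheres, PEG this short appears to take roughly 40–50 times the mass that 100 kDa PEG does, so tripling the recipe is too small a step. She should test 15, 40, 80 and 150 mg/mL from a 300 mg/mL stock, with a polymer-free tube and her usual recipe as controls. Adding microscopy will catch clusters that have not settled. If only her usual recipe works, she should first try going toward 300 mg/mL with a stronger stock. Otherwise, she should refine around the lowest dose that clusters.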